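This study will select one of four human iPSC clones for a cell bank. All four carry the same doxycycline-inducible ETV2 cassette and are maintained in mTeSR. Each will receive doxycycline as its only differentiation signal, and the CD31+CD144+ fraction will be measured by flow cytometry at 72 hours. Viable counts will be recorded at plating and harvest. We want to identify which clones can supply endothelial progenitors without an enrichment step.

A hasty screen could reject good clones for a failure caused by their culture conditions. Advanced DMEM/F12-based medium can hold purity to around a third, and staying in mTeSR can leave about a fifth of cells unconverted. Both contain insulin, which lowers purity, although it does not explain the gap between them.

We will therefore judge clones only in plain, insulin-free DMEM/F12. Each will be plated on Matrigel at 1, 2 and 3 million cells per six-well well in mTeSR with 10 µM Y-27632. A day later, we will record confluence, rinse, and apply the plain medium with 1 µg/mL doxycycline, replacing it at 24 and 48 hours.

The primary outcome is the double-positive fraction. We anticipate over 95% from nearly confluent wells, but that expectation rests on few lines, so acceptance limits will follow three independent runs. Yield equals viable harvested cells × double-positive fraction ÷ seeded cells. Values below one are expected and will not disqualify a clone. Before rejecting any clone for purity, we will audit its medium formulation and starting coverage.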